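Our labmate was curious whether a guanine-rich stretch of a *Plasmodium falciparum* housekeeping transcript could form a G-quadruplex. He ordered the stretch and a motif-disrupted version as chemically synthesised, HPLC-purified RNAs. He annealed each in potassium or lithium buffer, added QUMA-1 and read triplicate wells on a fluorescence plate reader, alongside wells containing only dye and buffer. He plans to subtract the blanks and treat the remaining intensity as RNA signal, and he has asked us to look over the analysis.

His plan is sound. QUMA-1 readings become misleading in fixed *P. falciparum* cells, where much of the fluorescence appears to be nuclear and DNase-sensitive. Whole-parasite intensity needs nuclease controls before anyone assigns it to RNA. These wells, however, contain chemically synthesised RNA. They hold no nuclei, genomic DNA or transcription template, so there is no competing DNA and no reason to add a digestion.

He can finish the analysis in the ordinary way.

1. He should confirm from his records that all sample wells had the same RNA concentration, dye concentration and annealing treatment, and that the two salts were matched, for example at 150 mM.

2. He should check that every well was read at the same gain and that none saturated the detector.

3. From each reading, he should subtract the mean of the dye-only wells in the corresponding buffer. The remainder is fluorescence attributable to the RNA.

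4. He should plot the mean and spread for all four combinations of RNA and salt.

5. He should compare the wild-type RNA in potassium with the same RNA in lithium. Potassium stabilises quadruplexes much better than lithium does, so a stronger signal in potassium supports folding.

6. He should make the same comparison for the disrupted version. If the motif is responsible, disrupting it should reduce both the potassium signal and the difference between salts. Similar brightness in all four conditions would leave the quadruplex unconfirmed.

If the wild-type RNA in potassium stands out, he can report evidence that this stretch is capable of forming an RNA G-quadruplex under the conditions tested. How much of the transcript is folded inside a living parasite is a separate matter. For the question he asked, blank-subtracted intensity is the right measurement, and he should go ahead.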